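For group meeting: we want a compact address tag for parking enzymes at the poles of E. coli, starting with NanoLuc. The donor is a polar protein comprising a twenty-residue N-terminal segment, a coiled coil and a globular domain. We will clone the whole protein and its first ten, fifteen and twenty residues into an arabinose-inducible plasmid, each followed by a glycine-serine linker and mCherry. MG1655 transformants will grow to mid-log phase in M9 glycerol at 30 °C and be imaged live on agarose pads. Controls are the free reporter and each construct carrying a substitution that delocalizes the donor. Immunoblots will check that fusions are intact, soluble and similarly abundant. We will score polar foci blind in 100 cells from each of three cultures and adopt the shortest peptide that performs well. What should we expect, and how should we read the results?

We can reasonably expect the whole protein to reach the poles, provided any partner it needs is present in MG1655. The peptides are less certain. Even if the first twenty residues make the targeting contact, the coiled coil may hold several copies together so that individually weak contacts become effective. Diffuse peptide fusions would therefore not show that the segment is irrelevant.

What if a peptide does give good foci? Aggregates collect at the poles because the nucleoid excludes them, but soluble fusions and a diffuse, equally abundant point mutant would argue against ordinary inclusion bodies. The blots should also expose cleavage or poor expression, and blind scoring across three cultures is adequate for a strong effect. For any peptide that ends before the substituted residue, of course, there is no matched mutant.

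The harder problem is that every construct shares mCherry. Although nominally monomeric, it can encourage clustering when a fusion partner concentrates it, and it might supply the self-association we removed with the coiled coil. Free mCherry would still be diffuse because it lacks the targeting contact, the mutant would be diffuse because that contact is broken, and reversible clusters could appear soluble after lysis. All our controls could thus pass for a tag that works only with help from its reporter. Monomeric NanoLuc might offer no such help. We cannot say this is the likeliest outcome, but choosing the shortest successful peptide favors a marginal tag that depends on it.

We will run the screen as planned and read a positive as evidence that the peptide localizes mCherry. Before adopting it, we will fuse it and its delocalizing mutant to NanoLuc, with no fluorescent protein attached, and locate the enzyme by anti-NanoLuc immunofluorescence. The shortest peptide that gives substitution-sensitive polar enrichment there becomes our address tag.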